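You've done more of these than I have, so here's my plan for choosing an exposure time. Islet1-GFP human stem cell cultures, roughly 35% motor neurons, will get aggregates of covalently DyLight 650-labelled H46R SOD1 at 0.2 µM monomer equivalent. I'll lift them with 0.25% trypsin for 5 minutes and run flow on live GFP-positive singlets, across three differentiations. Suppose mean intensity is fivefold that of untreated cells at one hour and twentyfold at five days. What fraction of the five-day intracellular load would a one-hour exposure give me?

Let's start with what the cytometer sees: autofluorescence, internal dye and any dye left on the surface. With no uptake or binding we'd read onefold, so our added signals are 4 and 19 units.

Could those 4 units be aggregates stuck outside? Five minutes in 0.25% trypsin attacks both exposed aggregate and the surface proteins holding it, so we can release particles without fully digesting them. To halve our answer, roughly half the one-hour signal would have to be surface material that survived digestion and washing. A smaller residue is likelier, and an exposure on ice would measure it if we wanted a tighter figure.

We should also ask whether dye outlasts the protein. Over five days some SOD1 may be degraded while its label stays inside, so our load means retained SOD1-derived material. That is a reasonable measure for choosing an exposure time.

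With comparable untreated backgrounds at both times, we get (5 − 1)/(20 − 1), or about 21%. One hour gives us roughly a fifth of the five-day load in the motor neurons.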